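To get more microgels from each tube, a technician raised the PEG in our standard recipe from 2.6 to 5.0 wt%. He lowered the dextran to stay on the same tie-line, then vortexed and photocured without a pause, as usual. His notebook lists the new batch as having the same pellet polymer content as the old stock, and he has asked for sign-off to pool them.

Keep the batches separate, because the new pellet probably holds more polymer, though less than twice as much. A shared tie-line guarantees matching droplets only at equilibrium. Freshly vortexed phases seem to be partly blended, making pellet content roughly linear in overall PEG. He should add an intermediate batch with identical cure timing, then wash, swell and pack all three alike. Thermogravimetric polymer fractions, fitted against overall PEG with an intercept, will show how far the recipe can move within tolerance. That also checks a trend whose evidence is still narrow.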